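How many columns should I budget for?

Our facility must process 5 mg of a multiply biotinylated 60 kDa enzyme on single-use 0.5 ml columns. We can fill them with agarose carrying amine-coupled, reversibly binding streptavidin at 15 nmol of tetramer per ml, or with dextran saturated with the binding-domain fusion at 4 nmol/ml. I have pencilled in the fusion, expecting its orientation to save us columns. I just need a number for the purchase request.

Best answer: A budget based on orientation alone would leave you short, because the fusion's low density outweighs its better binding per molecule.

Calculate mg/ml as density × usable sites × efficiency × target kDa ÷ 1,000. With two sites and efficiencies of 0.5 for agarose and 0.75 for the fusion, expect 0.90 and 0.36 mg/ml. At 80% loading, each column takes 0.36 or 0.144 mg, so you need 14 agarose columns or 35 fusion columns. Budget for agarose, but the efficiencies are provisional, so overload one column and measure what it retains before ordering.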